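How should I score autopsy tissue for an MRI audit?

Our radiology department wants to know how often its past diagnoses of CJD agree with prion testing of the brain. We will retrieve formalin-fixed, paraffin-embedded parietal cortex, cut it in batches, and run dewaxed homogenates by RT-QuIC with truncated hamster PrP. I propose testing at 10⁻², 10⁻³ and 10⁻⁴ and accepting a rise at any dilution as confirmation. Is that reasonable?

That rule could credit the radiologists with correct CJD diagnoses in people who never had it. Fixed cortex from true cases amplifies at 10⁻² and 10⁻³, but some negatives react there too, generally in a lone well. This is known for at least one assay using your substrate.

Start with the batch cutting. Give each block two new blades, one to shave off the exposed face and one to collect tissue. Whether carry-over explains those stray signals is unsettled, but when it occurs it can give the same false answer on a rerun. Any questionable sample therefore needs new sections, cut the same way. Do this before choosing a dilution, so that you dilute no further than necessary.

Now run established cases and dozens of negatives, matched for formic acid exposure, in tenfold steps from 10⁻² to 10⁻⁸. Adopt the one dilution with the clearest separation. Begin with 10⁻⁴, made by diluting 10% homogenate 1:1,000 in PBS containing 0.1% SDS and 1× N-2, and seed 98 µL of mix with 2 µL.

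Set the cutoff at the negatives' mean maximum fluorescence plus five standard deviations at that dilution. A sample is positive if its mean maximum exceeds this and at least two of its four wells rise. Single wells occasionally rise in negatives even at 10⁻⁴, so follow those with four more and judge the eight together. Renewed reactivity warrants a recut, as weak cases can average below the cutoff.

Because 10⁻⁴ misses some cases, it could also make a correct MRI diagnosis look wrong. To see whether stronger loading is an option, test several cleanly cut negatives, four wells each, at your three dilutions alongside a weak positive and unseeded wells. The positive must amplify while the rest stay flat.

Finally, confirm your settings on independent positives and dozens of matched negatives. Score the audit at that dilution alone, and refer reactions confined to unvalidated higher concentrations for immunohistochemistry.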